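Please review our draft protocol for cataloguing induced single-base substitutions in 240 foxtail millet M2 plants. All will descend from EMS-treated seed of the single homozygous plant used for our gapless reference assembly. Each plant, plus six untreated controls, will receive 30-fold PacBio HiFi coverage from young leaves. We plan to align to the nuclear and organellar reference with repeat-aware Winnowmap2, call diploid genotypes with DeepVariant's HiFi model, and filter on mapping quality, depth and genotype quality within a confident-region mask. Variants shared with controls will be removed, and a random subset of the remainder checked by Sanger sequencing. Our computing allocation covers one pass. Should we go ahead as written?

A substitution call records that a share of the reads placed at a position disagree with the reference. Besides an induced mutation, that could reflect pre-existing variation, a reference error, a sequencing error or reads from another locus.

Pre-existing variation is minimal because every plant descends from the homozygous reference individual. Assembly errors would appear in the controls and be subtracted, as would nearly all residual parental heterozygosity. A few new spontaneous mutations will remain, but they are negligible beside a typical EMS load. HiFi errors are mainly homopolymer indels, and random miscalls will rarely recur in enough reads to resemble a heterozygous substitution. Misplacement is limited by long reads, a gapless reference and repeat-aware alignment, while including the organellar genomes keeps their abundant reads off similar nuclear insertions. Repeats that remain ambiguous are handled by the mapping filter and mask.

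A real mutation could be missed if too few reads carried it. Chimerism would cause this in M1 leaves, but each M2 plant develops from one zygote, so its inherited mutations are heterozygous or homozygous and diploid calling is appropriate. At a depth of 30, a heterozygote averages 15 supporting reads, and the chance of five or fewer is about two in ten thousand. Mutations shared by M2 siblings are also retained, since subtraction is against untreated controls only.

DeepVariant's human training is a possible concern with only one pass available, but isolated substitutions in an inbred diploid, aligned to its own assembly, are an easy case for it. The random Sanger subset will estimate the false-positive rate directly, and filters can be adjusted afterwards without repeating alignment or calling.

None of these risks is large enough to compromise a catalogue of substitutions within the confident regions, so the protocol should go ahead as written.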